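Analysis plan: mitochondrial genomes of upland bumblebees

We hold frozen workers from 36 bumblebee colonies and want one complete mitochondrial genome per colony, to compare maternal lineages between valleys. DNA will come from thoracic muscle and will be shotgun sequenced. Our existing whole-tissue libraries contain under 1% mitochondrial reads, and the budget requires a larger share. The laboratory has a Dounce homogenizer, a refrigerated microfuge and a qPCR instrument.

**Rationale.** We will not assume that a 1,000 × g spin removes the nuclear DNA. In moth thorax, much of it stays suspended and then sediments at 6,000 × g, making that pellet no richer in mitochondrial DNA than whole tissue. Going directly to high speed would probably collect the same contamination. We will therefore remove it with an intermediate spin and recover mitochondria from the supernatant.

**Preparation.** All spins will last 10 minutes at 4 °C.

1. We will homogenize three sisters' thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and reserve an aliquot.
2. We will clear debris at 1,000 × g.
3. We will centrifuge the supernatant at the intermediate force, retaining the pellet only for quality control.
4. We will transfer the remaining supernatant, spin it at 13,000 × g and extract library DNA from that pellet.

**Choice of force.** The moth setting rests on one species and may not suit bees. Before processing the collection, we will divide a cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g, following each with 13,000 × g. An extra portion will skip the intermediate spin, since the cost of omitting it has not been measured directly.

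**Analysis.** Pellets and homogenate will be assayed by qPCR for a mitochondrial gene and a single-copy nuclear gene. With ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate). We will adopt the force giving the highest final E with enough DNA for a library.

**Sequencing.** From the baseline mitochondrial read fraction p, we will predict the enriched fraction as Ep/(1 − p + Ep). Because qPCR can overstate the gain, a pilot run will determine pooling. We will budget for most reads remaining non-mitochondrial.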